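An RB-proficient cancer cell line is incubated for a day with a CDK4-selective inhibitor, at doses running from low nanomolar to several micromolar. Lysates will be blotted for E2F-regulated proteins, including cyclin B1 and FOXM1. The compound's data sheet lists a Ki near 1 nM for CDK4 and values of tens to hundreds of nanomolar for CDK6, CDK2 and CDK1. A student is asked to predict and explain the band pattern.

Each band pools protein from cells at different stages of the cycle, so its intensity depends on where those cells have stopped. G1 cells contribute little cyclin B1 or FOXM1, while G2/M cells contribute a great deal.

Question 1. What pattern should the student predict?

Answer: Several bands should weaken, pass through a trough and partly return at the highest dose, generally staying below vehicle. Some proteins may simply stay low.

Question 2. Why might a prediction of maximal suppression at the top dose fail?

Answer: It uses only the CDK4 constant. Applying IC50 = Ki × (1 + [ATP]/Km) to every listed kinase gives a rough idea of what else is within reach. Several micromolar may inhibit CDK1 or CDK2 enough to shift some arrest into G2/M.

Question 3. How can that explanation be checked?

Answer: Measure DNA content and growth at matching doses, and treat RB-deficient cells too. G2/M accumulation without renewed growth, together with activity in cells lacking RB, supports additional targets. This evidence is correlative and does not identify the kinase.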